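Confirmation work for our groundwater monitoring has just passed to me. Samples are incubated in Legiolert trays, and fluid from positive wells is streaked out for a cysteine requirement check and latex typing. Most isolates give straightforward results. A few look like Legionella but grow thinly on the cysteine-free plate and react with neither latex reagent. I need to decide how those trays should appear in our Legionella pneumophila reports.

Most people would restreak to exclude nutrient carryover, then call a false positive if growth persisted. That won't answer my question. Some L. pneumophila keep growing slowly and sparsely on fresh cysteine-free agar, and those same isolates can miss both serogroup 1 and 2–14 latex. I can't treat the two failures as independent evidence.

I'll hold these trays as presumptive L. pneumophila and test the well fluid. That means spinning 1 mL at 13,000 × g for two minutes, resuspending in 200 µL of water, heating at 95°C for ten minutes, and using 1 µL in a 10 µL mip qPCR. Duplicate MALDI-MS is my alternative, with at least one score above 2.00.

If either identifies the species, I'll report it as confirmed and describe the atypical results. Otherwise, I'll try other positive wells and dilution trays before rejecting anything. Without access to species testing, the result stays presumptive.

The evidence for this pattern is geographically narrow, so I'll track how often ours confirm, remembering that qPCR alone doesn't show viability.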